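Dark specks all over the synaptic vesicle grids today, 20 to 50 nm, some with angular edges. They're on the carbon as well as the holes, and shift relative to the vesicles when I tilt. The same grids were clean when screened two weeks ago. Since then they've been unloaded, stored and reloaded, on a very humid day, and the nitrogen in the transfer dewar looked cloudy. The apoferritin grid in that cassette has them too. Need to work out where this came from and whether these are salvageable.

That's almost certainly surface frost picked up during handling. Cloudy nitrogen carries ice crystals, the tilt shift puts the specks above or below the vesicles, and the apoferritin grid points to a shared exposure.

The grids are probably salvageable, provided they stayed cold. Check that the underlying ice is still vitreous, then collect on the cleanest holes and exclude specks during picking. Tomography is less forgiving because crystals move across your target as you tilt. For heavy coverage, a gentle rinse in fresh liquid nitrogen may dislodge some, so try your least valuable grid first. Refreeze if too few clean holes remain.

Next time, use thoroughly dried dewars and tools, replace cloudy nitrogen, wear a mask and keep transfers brief and covered. Check the storage dewar for frost too.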